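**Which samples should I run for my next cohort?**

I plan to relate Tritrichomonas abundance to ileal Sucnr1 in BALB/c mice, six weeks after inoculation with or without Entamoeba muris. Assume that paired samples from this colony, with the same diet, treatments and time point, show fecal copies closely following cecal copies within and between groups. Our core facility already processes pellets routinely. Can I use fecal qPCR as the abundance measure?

**Best answer:** Yes, use the pellets.

The case to watch for is one where feces conceal a difference in the cecum. That happens in C57BL/6J mice four weeks after they receive both protists at once. Co-infected animals carry fewer cecal Tritrichomonas copies, their fecal copies are no lower, and their ileal tuft transcripts follow the cecal values. Relying on stool there would wrongly suggest a weaker response to an equal burden.

Your paired samples answer that concern. Feces follow the cecum in your own colony, on your diet, under both treatments and at the time you intend to sample. The agreement also holds between groups, which is the comparison you need.

Collect pellets on the day you take the distal ileum, extract a consistent mass and run 18S qPCR against an amplicon dilution series. Report copies, plot each mouse's Sucnr1 against them, and fit expression against burden, group and sex. Freezing cecal contents at that necropsy costs little, but there is no reason to add animals. Send the pellets to your core as planned.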